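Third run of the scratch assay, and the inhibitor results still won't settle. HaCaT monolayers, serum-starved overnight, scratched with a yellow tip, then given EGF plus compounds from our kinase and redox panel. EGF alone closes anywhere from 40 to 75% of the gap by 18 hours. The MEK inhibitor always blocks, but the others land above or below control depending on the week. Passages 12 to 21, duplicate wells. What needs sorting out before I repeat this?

Sort out the EGF control first, because a swing from 40 to 75% will swamp any partial inhibition in duplicate wells. The MEK result shows that the assay can detect a large effect, but the other compounds are still unanswered. I'd tackle these in order.

1. The starting monolayer probably varies. HaCaT cells change with density and calcium, and begin differentiating when crowded. Thaw an early vial, stay within about five passages, split before confluence and use one serum lot. Seed a counted number, starting around 200,000 per well in a 24-well plate, and fix the times to starvation and scratching.

2. Scratch width distorts percentage closure. The same 300 µm advance closes 75% of a 400 µm gap but 40% of a 750 µm gap. Image three marked positions per well at the start and end, and report area recovered divided by wound length. If widths remain erratic, use silicone inserts.

3. The reagents may be drifting. Use single-use EGF aliquots containing 0.1% BSA, prepare redox compounds fresh, and match DMSO throughout, ideally at 0.1% or less. Pretreat for 30 to 60 minutes, since wounding triggers signalling immediately, then scratch, wash twice and restore the compounds with EGF.

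4. Proliferation and toxicity can both affect closure by 18 hours. Add an 8 to 12 hour reading and a final viability stain. If division matters, try mitomycin C at 5 to 10 µg/ml for two hours before scratching.

Before growing anything, reanalyse your existing images. If the EGF controls converge when expressed as distance, width was the main problem. If they still differ by week, check starting density, passage and EGF age.

Then run just untreated, EGF and EGF plus MEK inhibitor on two separate days, with four to six wells each. Once those separate consistently, repeat the panel three times, comparing each compound with its own plate's control. Anything still straddling control probably has little effect at that dose.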